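The polymer GenJet is meant to get plasmids into C2C12 muscle precursors, which then fuse into fibres and make protein. I read that transfecting them in suspension leaves many rounded and gives few fibres, possibly because detachment and concentrated polymer stress them. An attached layer does better. What I take from this is that a preparatory step can spoil the very ability I need afterwards.

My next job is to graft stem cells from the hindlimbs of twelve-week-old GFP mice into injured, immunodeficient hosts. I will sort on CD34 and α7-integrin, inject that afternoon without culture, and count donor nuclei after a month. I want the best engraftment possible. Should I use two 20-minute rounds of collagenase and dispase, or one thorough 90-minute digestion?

Here too, cells are pulled from their attachments just before they must perform. Living cells react to that quickly, usually at the expense of survival and function. Digestion corresponds to the suspension step, and engraftment to fibre formation, so I expect the long protocol to understate what these donors can do. Unlike the C2C12 cells, mine can't stay attached, so I must restrain their reaction.

In mouse muscle stem cells that reaction is known. Digestion activates p38 and JNK within 40 minutes, reducing survival and engraftment even without culture. I'll take the two short rounds, although brevity alone hasn't been shown to improve grafts, and inhibit both kinases with 10 µM SB202190 plus 2.5 µM SP600125. Harvest buffer and washes get one-tenth strength, and everything else through to the collection tube gets full strength. After 20 minutes at 37 °C, I'll move the released cells into ice-cold buffer with inhibitors and give the fragments fresh solution for the last 20.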